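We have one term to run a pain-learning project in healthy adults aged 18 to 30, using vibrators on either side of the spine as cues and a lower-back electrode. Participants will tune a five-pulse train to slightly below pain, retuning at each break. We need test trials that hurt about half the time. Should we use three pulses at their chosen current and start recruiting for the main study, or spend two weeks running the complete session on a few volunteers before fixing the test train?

Spend the two weeks. Dropping to three pulses sounds like a comfortable margin, but in this setup you should expect about three quarters of those test trains to be called painful, despite the retuning. Average ratings sit only slightly above threshold, which is enough to skew a yes-or-no answer.

People may feel less pain from pulses they control and anticipate, or the test setting itself may push ratings up. You can proceed without deciding between those explanations.

1. Write down the calibration. For example, use five 0.5 ms pulses, 5 ms apart, adjusted to −5 on a scale from −50 to +50 where 0 is pain threshold.
2. Run the real session. Have the computer deliver your candidate test train after each vibration, among the painful and non-painful conditioning trials. Asking volunteers to confirm the level while they hold the control does not test what you need.
3. Calculate the proportion of test trials called painful for each cue, then average the two. You want about 50%.
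4. Inspect that figure after each retuning. Chosen currents roughly double across a session, so a good first block does not vouch for the last.
5. If the figure is well above half, try two pulses or a target of −10. These are first things to try, with no guarantee, so repeat the full pilot with the change.
6. If you lower the target, check that your painful conditioning train still hurts. At the −5 setting, one pulse is clearly painless, but even seven are only mildly painful on average.
7. Keep the test train identical for both cues and analyze each person's difference between them. That comparison still detects conditioning at a three-quarters overall rate, though a ceiling could shrink it.

Start the main study with whichever train holds near half throughout the pilot.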